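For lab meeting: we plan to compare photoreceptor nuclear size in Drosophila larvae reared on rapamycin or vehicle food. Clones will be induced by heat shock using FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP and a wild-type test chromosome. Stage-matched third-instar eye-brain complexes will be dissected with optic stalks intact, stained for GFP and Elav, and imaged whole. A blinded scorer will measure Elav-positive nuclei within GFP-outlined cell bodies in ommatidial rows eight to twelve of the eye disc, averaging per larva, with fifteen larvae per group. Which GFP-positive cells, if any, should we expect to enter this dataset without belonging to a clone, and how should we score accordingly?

Your preparation contains several things that could be green without being an eye disc clone. Bolwig's nerve crosses the disc and runs through the optic stalk, but its cell bodies lie near the mouth hooks, so it contributes no nuclei. Glia entering through the stalk lack the strong Elav staining of photoreceptors and lie basally, while any labeled brain neurons fall outside rows eight to twelve. Your scoring rule already excludes all of these.

The more serious possibility is GFP in nonclonal photoreceptors, since those would pass every criterion. GMR-Gal4 is strong, but Tub-Gal80 has been expressed long before it switches on behind the furrow and normally represses it well. Any escape should give faint, widespread signal, unlike bright, sharply bounded clones. Gal80 perdurance works in the opposite direction, hiding true clone cells. Because FRT19A is on the X, some crosses also yield larvae with no Gal80 chromosome, but their entire field behind the furrow would be green and plainly not mosaic. The usual selection of females carrying both FRT chromosomes removes them.

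At clone borders, an unlabeled photoreceptor could appear outlined by its neighbors' membranes, so an occasional misassignment is possible. To mislead you, though, those cells would have to differ in nuclear size from clone cells. Your test chromosome is wild type and rapamycin reaches the whole larva, so a neighbor is effectively the same kind of cell, at the same stage, under the same treatment. Blinding and averaging per larva further limit its influence.

You should expect no systematic population of nonclonal cells in this dataset, and the odd border error poses very little risk to the comparison. Score as you have planned.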